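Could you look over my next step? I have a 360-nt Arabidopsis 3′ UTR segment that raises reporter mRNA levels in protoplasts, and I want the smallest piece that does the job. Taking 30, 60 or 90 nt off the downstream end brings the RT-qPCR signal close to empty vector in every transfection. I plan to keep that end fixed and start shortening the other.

Fixing that end now could write 90 or more dispensable nucleotides into your minimal element. All three cuts may leave part of one nonessential structure, whose remnant could mispair with the real core. Repeat transfections would simply repeat that defect.

Predict the fold, then delete the entire downstream domain, placing several endpoints 5–10 nt apart just past its inner edge. If the prediction is unreliable, continue inward every 20–25 nt.

Score each construct as (construct − empty vector)/(full length − empty vector), with a cutoff based on control scatter. Set the boundary from the shortest reproducibly active construct, ideally with active neighbors, even if longer ones fail. Stop only when deeper cuts, including loss of the next whole domain, remain inactive. Then map the upstream end likewise and test both trims together, since the ends may be redundant.

Evidence for this kind of recovery is thin, and misfolding is an unproven explanation. The deeper cuts are your check: if none restores the signal, keep your present boundary.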